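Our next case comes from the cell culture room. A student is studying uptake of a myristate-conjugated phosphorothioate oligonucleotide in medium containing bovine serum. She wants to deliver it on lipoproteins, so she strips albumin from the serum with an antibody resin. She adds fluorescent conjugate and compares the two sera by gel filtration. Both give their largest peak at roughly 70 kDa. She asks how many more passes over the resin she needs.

You can get two matching traces like these whenever another protein of similar size catches the probe. Remember that this molecule has two sticky parts, the fatty acid and the backbone. Histidine-rich glycoprotein, or HRG, binds that kind of backbone tightly and elutes near albumin. Even perfect albumin removal might therefore leave her peak where it is.

What should she do? She should assay the remaining albumin directly, and then rank all the competitors. That means measuring Kd for bovine albumin, HRG, transferrin, HDL and LDL, using fluorescence polarization with 2 nM probe, both conjugated and unconjugated. For each, she divides the molar binding-site concentration in her depleted sample by Kd to get a weight, w. The share is about w/(1 + Σw), and shares that elute together add up. You can see that a protein a hundred times scarcer competes equally if it binds a hundred times more tightly.

HRG is only a suspect, especially in bovine serum, so she should remove it selectively and add it back. She should also repeat the run at her actual culture dose and serum dilution, where a scarce carrier may saturate.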